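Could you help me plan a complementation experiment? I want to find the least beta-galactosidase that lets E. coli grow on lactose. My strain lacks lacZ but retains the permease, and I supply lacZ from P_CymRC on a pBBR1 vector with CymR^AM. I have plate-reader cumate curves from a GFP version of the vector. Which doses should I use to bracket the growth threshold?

Change the repressor before choosing doses, because your uninduced cells could already exceed the threshold. The S110G and A171V substitutions in CymR^AM raise basal expression on pBBR1, even in E. coli, and squeeze the graded response into a narrower span of cumate.

1. Restore both Ser110 and Ala171, keeping P_CymRC and the codon-optimized gene. This version, CymR^GV, should be tighter than either your circuit or the canonical one. Confirm that on your backbone.
2. Repeat the GFP curve with solvent alone and a few micromolar to about 200 µM cumate, going higher if it is still rising. Divide blank-subtracted fluorescence by blank-subtracted OD600.
3. Check uninduced LacZ by western blot, then compare its activity with a lacZ-free control. Enzyme too scarce to see on a blot can still make product.
4. Choose closely spaced doses at the foot of the new curve, and relate growth to measured activity.

If the cells still grow on lactose without cumate, you have only an upper bound on the threshold. Try single-copy integration and test again.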